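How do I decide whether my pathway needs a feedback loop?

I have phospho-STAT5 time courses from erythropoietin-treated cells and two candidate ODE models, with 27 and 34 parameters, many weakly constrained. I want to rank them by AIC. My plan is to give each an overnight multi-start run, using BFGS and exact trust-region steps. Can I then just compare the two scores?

Only if both searches find their best fits, because a missed optimum can reverse the ranking. Exact steps usually reach those fits less often per gradient evaluation, likely through greater sensitivity to BFGS's curvature errors. Instead, minimize each quadratic subproblem, within the radius, over combinations of just the gradient and Newton direction.

The evidence is mixed, so test both solvers on each model using common starts. Count results within two negative log-likelihood units of that model's best, overall and per gradient evaluation. Once the best fits recur, compare their AIC values.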